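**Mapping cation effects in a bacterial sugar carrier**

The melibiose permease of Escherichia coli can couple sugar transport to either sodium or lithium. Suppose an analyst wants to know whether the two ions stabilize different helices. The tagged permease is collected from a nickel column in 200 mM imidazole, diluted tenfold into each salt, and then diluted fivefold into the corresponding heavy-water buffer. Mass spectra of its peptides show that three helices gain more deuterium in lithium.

These data cannot yet assign the increase to lithium. An additive present equally in two samples may disturb only one protein state, in which case its effect survives subtraction, however many replicates are run. Here, dividing by the cumulative dilution gives 20 mM imidazole before labeling and 4 mM during it. Any eluate sodium carries over in the same proportions.

Transfer the permease into each salt by size exclusion, with detergent and lipids unchanged, and verify sugar binding. Label both preparations with and without imidazole restored to those levels at the same pH. Testing sodium alone would miss an effect confined to lithium.

For each peptide and time, subtract uptake in sodium from uptake in lithium. This difference with imidazole, minus the difference without it, is the bias. With independent samples, its standard error is √Σ(s²/n), summing each of the four conditions' variance divided by its replicate count. Only the imidazole-free difference belongs to the ion swap.

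Such selective sensitivity is known from detergent-solubilized serotonin transporter. Whether this permease shares it must be measured.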